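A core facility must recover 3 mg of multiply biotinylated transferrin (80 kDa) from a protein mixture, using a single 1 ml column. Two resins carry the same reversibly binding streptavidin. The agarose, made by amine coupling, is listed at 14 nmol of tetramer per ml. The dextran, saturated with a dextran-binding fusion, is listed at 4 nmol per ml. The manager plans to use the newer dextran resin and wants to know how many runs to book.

**1. What must be worked out before the runs can be counted?**

You need the capacity of the bed. In mg/ml, this is ligand density in nmol/ml × targets bound per ligand × target mass in kDa ÷ 1,000. Assume two usable sites per tetramer, with efficiencies of 0.5 for amine coupling and 0.75 for the oriented fusion. The agarose gives 14 × 1.0 × 0.080 = 1.12 mg/ml, and the dextran gives 4 × 1.5 × 0.080 = 0.48 mg/ml.

**2. How many runs does each resin need?**

Loading to 80% allows about 0.90 mg per run on agarose and 0.38 mg on dextran, so 3 mg takes four runs or eight. Orientation makes each tetramer more useful, but it cannot make up for having so few. The manager should switch to agarose and provisionally book four.

**3. What could upset that booking?**

The efficiencies rest on little evidence and may differ for transferrin. Overload the column once, allow 30 minutes of contact, and subtract the transferrin in the flow-through and washes from the input. Measure the eluate too, since bound protein may not all be recovered.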